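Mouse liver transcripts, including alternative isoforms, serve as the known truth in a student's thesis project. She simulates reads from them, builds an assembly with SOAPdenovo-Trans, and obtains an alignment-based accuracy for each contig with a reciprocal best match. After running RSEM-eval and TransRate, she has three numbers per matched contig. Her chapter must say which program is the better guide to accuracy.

Most people would start by correlating each score with accuracy across all matched contigs.

Question 1. Why might that mislead her?

An accurate contig contained in a longer one can forfeit its shared reads and score at the bottom. Alignment accuracy carries no penalty for being redundant. A cluster of such contigs can depress the two correlations unequally, enough to determine the apparent winner.

Question 2. What should she calculate?

She should plot scores against accuracy and flag the bottom band, starting with TransRate's minimum and nonpositive RSEM-eval scores. After confirming that its accurate members are contained elsewhere and have hardly any assigned reads, she computes both Spearman correlations twice, averaging tied ranks. One pass uses all matched contigs, and the other omits those flagged by either program. Each needs a contig count and a paired bootstrap interval for the difference.

Question 3. What should she write if the leader changes?

She should present both passes, with flagging rules and counts, and say that bottom-scored contigs govern the ranking. The filtered pass cannot settle it, because the tested scores chose its contigs.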